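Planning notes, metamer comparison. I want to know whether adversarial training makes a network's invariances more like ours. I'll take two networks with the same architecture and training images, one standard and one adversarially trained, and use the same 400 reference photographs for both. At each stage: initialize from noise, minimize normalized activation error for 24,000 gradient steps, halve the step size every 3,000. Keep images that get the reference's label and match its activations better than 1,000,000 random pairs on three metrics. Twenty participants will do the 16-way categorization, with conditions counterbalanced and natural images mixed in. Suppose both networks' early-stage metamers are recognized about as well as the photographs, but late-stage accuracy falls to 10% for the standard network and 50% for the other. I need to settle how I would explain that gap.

The gap appears at late stages, where optimization is hardest, so I should ask whether the standard network's images are simply failed matches. Adversarially trained networks tend to have better-behaved gradients, which could push the result in just this direction. For that to explain the gap, though, poorly matched images would have to reach the participants. My inclusion rules screen those out. Every retained image must match its reference better than a million random pairs on all three metrics at the stage in question, and must receive the same label. The same rules apply to both networks, so a failed run costs me a stimulus without lowering human accuracy. The retained images are ones the network treats as very close to the photograph.

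I can therefore explain the gap as a difference in invariances. Chance is 6.25%, so 10% means that the standard network's late stages accept as equivalent images that people can barely categorize at all. At 50%, the adversarially trained network's late stages preserve much more of what people use. Shared architecture, training images and references point to the training procedure as the cause, and the good early-stage scores show that participants can do the task with synthesized images.

I will report that adversarial training makes late-stage invariances more human-like in this comparison, with the remaining shortfall from natural-image accuracy showing how far they still differ from ours.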